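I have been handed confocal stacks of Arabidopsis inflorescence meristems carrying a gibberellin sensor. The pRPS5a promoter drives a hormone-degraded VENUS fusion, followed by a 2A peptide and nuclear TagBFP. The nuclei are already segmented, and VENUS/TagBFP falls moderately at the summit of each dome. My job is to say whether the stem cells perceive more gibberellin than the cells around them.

Before I attribute that fall to degradation, I need to know what the ratio looks like when the hormone cannot touch VENUS. This cassette reads lower at the meristem center even without a degron, for reasons nobody has established. My stacks could therefore show a dip with no extra signaling behind it.

So I need a nondegradable line with the same promoter, fluorophores, linker and localization. I will confirm its meristem expression and image it alongside the sensor at identical settings.

For each plant, I will calculate nuclear VENUS/TagBFP within one cell layer and divide the central value by the peripheral value. Then I will divide the sensor mean by the control mean, bootstrapping plants from both lines for a confidence interval. Only a quotient convincingly below one supports higher central signaling. I should also check that gibberellin treatment lowers the sensor ratio while leaving the control alone.

Real signaling may well sit on top of the background dip. Until I have the control, I will report the lower ratio and leave its meaning open.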